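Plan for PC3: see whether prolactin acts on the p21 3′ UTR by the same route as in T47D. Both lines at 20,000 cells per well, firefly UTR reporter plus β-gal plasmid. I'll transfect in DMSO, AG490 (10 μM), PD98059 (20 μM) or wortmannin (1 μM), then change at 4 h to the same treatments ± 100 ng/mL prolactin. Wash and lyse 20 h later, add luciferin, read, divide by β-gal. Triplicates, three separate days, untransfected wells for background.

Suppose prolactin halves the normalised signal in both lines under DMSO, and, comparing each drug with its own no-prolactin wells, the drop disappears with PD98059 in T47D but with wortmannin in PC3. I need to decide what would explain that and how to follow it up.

The timing matters most for wortmannin, which lasts roughly minutes to a few hours in medium, against your 20-hour stimulation. However, 1 μM is roughly a hundred times its inhibitory concentration, it binds covalently, and you redose with prolactin. Early signalling should be blocked, as its effect in PC3 suggests, although late PI3K involvement in T47D could escape.

A drug could also hide the drop by pushing the signal to its floor. Comparing each drug with its own control cancels proportional effects on transfection or luciferase, so this matters only if raw readings approach your untransfected background. That is unlikely with a typical reporter and easy to check.

The likeliest explanation is that prolactin relies mainly on MEK–ERK in T47D and on PI3K in PC3, which fits PC3's PTEN loss. Both routes could still converge on one microRNA or RNA-binding protein. I would confirm with trametinib and a stable PI3K inhibitor such as pictilisib, blotting phospho-ERK and phospho-Akt early and at 20 hours. Include a reporter lacking the UTR and inspect β-gal separately, to confirm that the halving belongs to the UTR. Then measure endogenous p21 and mutate candidate sites, starting with those for the miR-17/106b family, to see whether both lines use the same element.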